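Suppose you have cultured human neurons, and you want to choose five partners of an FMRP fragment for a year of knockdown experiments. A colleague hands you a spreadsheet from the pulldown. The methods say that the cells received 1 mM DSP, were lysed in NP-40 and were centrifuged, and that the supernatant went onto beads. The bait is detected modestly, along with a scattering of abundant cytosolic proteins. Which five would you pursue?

What catches a biochemist's eye is that millimolar dose followed by a spin. FMRP lives in big RNA-protein assemblies, and that much DSP probably stitches them together. Expect most of the bait to have gone out with the pellet. Your spreadsheet describes the leftovers, so picking its top five could waste your year.

I would redo the pulldown near ten micromolar, for thirty minutes at room temperature. Yes, that is a hundredth of the dose. Trying a half, a quarter and an eighth gets you nowhere close.

To settle the number, run zero, 0.5, 1, 5, 10, 25, 50 and 100 micromolar. Quench with Tris, lyse, and load equal cell equivalents of pellet and supernatant on a reducing gel. Blot for the bait and a known partner, divide pellet by soluble signal, and stop at the dose just before either ratio clearly rises.

The evidence here is slim, so see whether you recover partners any better than with no DSP. Then confirm bait enrichment and score at least three replicates against identically crosslinked neurons without bait. Choose your five from that list, remembering that RNA may bridge some of them.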